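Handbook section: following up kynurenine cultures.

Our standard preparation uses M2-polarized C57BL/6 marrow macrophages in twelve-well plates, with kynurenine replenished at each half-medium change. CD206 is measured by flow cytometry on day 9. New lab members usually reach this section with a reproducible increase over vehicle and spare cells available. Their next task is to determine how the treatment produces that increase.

1. Plate vehicle, kynurenine and quinolinate (20 µM per metabolite), because macrophage-made quinolinate probably drives this slow response.
2. Duplicate every condition with UPF648 to stop conversion. This matters most, since receptor tests alone cannot distinguish precursor from product.
3. Confirm quinolinate depletion by mass spectrometry, because failed inhibition can resemble direct action.
4. Credit quinolinate if it stays active while kynurenine fails. If kynurenine still works, consider direct signaling or another branch.
5. Only then probe NMDA receptor/Foxo1/PPARγ signaling with antagonists and knockdown, since this route remains provisional.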